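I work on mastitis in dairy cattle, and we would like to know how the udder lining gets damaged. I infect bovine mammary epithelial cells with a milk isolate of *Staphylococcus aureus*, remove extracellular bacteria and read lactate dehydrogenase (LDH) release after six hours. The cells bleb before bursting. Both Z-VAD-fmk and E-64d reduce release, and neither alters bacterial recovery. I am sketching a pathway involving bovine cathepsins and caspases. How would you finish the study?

LDH escapes when a membrane ruptures, so an inhibitor lowers your signal by slowing any step toward rupture, whichever organism supplies the enzyme. Once *S. aureus* reaches the epithelial cytosol, its cysteine protease staphopain A promotes blebbing and then lysis. E-64 inhibits this enzyme, and so, less strongly, does Z-VAD-fmk. Both of your drugs could therefore be acting on one bacterial protein. Equal recovery cannot exclude this, since invasion and early growth do not require it.

The enzyme can account for most early lysis, so even partial inhibition could matter. Direct inhibition is known only from purified protein, however, and caspases may still contribute. These controls are a reasoned way to find out.

1. Confirm that your isolate secretes staphopain A.
2. Measure the purified enzyme's cleavage of a fluorogenic substrate at Z-VAD-fmk concentrations below, at and above your dose. Run vehicle, enzyme-free and E-64 wells alongside.
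3. Put most of your effort into comparing drug with vehicle across an established set of parent, staphopain A mutant and complemented strains. Subtract the corresponding uninfected readings, then calculate protection as 1 − (drug LDH / vehicle LDH). Rescue that survives the mutation indicates another target. Rescue that vanishes fits either direct inhibition or host caspases working downstream. Use live infections, because protease in the medium cannot replace cytosolic bacteria.
4. Extend the time course until the mutant lyses enough cells for rescue to be measurable. It may catch up by about ten hours.
5. Knock out the candidate bovine caspases and measure lysis. Also film a caspase reporter with a membrane-impermeant dye to see which signal comes first. Late activation alone proves no causal role.

Meanwhile, report the size and timing of each reduction, and state that neither establishes a host pathway, because both treatments could inhibit staphopain A.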